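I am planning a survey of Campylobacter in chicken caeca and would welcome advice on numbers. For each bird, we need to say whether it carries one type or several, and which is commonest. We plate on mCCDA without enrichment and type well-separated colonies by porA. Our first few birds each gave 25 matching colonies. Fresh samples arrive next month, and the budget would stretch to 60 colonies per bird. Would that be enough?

Spend the money on deep porA amplicon sequencing of each sample and of its whole plate growth. Sixty matching picks would give a 95% limit of 1 − 0.05^(1/60), about 5%, but only for other types among pickable colonies. Picks often miss a co-dominant type growing on the same agar, and they can all come from a minority type. More picks repeat that bias.

1. Homogenise each sample, freeze part and plate part. Take the isolates you want to keep, then sweep up all growth, especially the confluent areas.
2. Extract DNA from the sweep and the frozen material, bead beating the latter. Begin with a tenfold dilution to ease PCR inhibition.
3. Amplify the porA short variable region in triplicate with a high-fidelity enzyme, and sequence deeply alongside blanks and, preferably, a known mixture.
4. Call exact variants, permitting different lengths. Discard chimeras, sequences with stop codons and variants totalling ten reads or fewer. Surviving rare variants may still be errors or barcode cross-talk.
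5. Check that rarefaction curves level off, then subsample to a common depth.
6. Calculate Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), where pᵢ and qᵢ are each type's direct and sweep proportions. Expect values mostly under about 0.3, with occasional large disagreements. Take abundance from direct reads and culturability from sweeps.
7. For a type at frequency p that is absent from n picks, calculate (1 − p)^n. A tiny value means chance is a poor explanation.

Describe your first birds as having one type detected among 25 colonies, with other types, even abundant ones, still possible.

The evidence covers few flocks and one medium, and the mechanism is unproven, so step 7 is your local check. Remember also that reads can carry PCR bias and that different strains can share a porA type.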